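A time limit drawn from quick cases makes slow ones look like failures. Brain slices from mice that overproduce prion protein lose neurons within about six weeks of scrapie infection. Normal slices need around twenty, so even doubling the familiar schedule leaves a protective drug with no damage to prevent.

Bacterial genetics has a similar trap. A Pseudomonas mutant's growth defect in bean leaves may show within days, while rescue by a plasmid carrying the missing gene takes up to two weeks, possibly because gene dosage is altered. The mechanisms differ, but each experiment can end before its effect begins.

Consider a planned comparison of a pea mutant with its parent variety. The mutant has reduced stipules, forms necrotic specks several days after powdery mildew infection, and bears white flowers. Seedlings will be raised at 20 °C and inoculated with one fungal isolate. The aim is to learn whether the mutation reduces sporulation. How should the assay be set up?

Here again a response arrives late, and a schedule built around ordinary plants may exclude it. The specks correspond to neuron loss or delayed rescue, and a routine count of young colonies to the premature harvest. If cell death restricts the fungus, as is probable, that count would understate resistance.

Neither parallel predicts a further point, known from an Arabidopsis mutant: such resistance can depend on inoculum density, so sparse, early, per-colony scoring can miss it. Whether pea does the same needs checking. Pilot 1, 20 and 100 conidia/mm², recording lesion onset and comparing genotypes per unit area on days five and seven. Provisionally, base the main test on 100 conidia/mm² and conidiophores per mm² at day seven, moving the harvest to about three days after specks appear. Use at least ten plants per genotype, and retain the sparse dose to assess early growth.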